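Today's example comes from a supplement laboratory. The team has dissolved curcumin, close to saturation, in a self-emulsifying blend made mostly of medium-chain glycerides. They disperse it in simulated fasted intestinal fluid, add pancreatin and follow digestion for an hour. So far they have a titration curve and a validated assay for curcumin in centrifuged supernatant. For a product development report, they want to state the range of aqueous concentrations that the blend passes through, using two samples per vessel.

The usual choice is to sample before digestion and at the end, which assumes that the concentration moves in only one direction. With this type of blend, it may collapse and then climb back, so the endpoint can hide the lowest value.

Before enzyme is added, the droplets are too fine to separate in a benchtop centrifuge. Everything they carry counts as aqueous, so expect your maximum there. Early digestion can then send the compound into a dense oil and precipitate, from which some later returns.

So draw one sample immediately before the pancreatin and the other about 5 minutes after it. Inhibit the lipase at once, spin both alike, and keep your pipette clear of the oil above the pellet. Divide each supernatant concentration by that of a matching uncentrifuged sample. The first should be near the total, and the second well below it.

The evidence comes from one acidic drug and its salts, so check curcumin with a pilot covering dispersion and 5, 10, 15, 30 and 60 minutes. Move your second sample to its minimum.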